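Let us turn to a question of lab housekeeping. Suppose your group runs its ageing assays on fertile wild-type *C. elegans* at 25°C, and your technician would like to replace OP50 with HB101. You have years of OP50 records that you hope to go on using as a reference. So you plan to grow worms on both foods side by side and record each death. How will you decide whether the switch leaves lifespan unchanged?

Name the generalized Wilcoxon test as your primary test before you start, and let a confidence interval decide whether the foods are interchangeable.

Here is why. Under these conditions, worms live about 15% longer on average on HB101. The benefit comes mostly before day 10 of adulthood, and then the survival curves draw together. Your habit will be to run logrank, but it allows the later deaths to wash out that early gap. You could get a nonsignificant result and shift your whole baseline without knowing it. Wilcoxon counts early deaths most heavily, so it picks up the gap. It is weaker for late effects, which is why you report logrank beside it.

Now, what would justify saying "unchanged"? Write down the smallest shift that would matter, perhaps 5%. Replicate the comparison, subtract the Kaplan-Meier mean lifespans, and calculate the confidence interval for that difference. The whole interval must lie inside your margin, in both directions. Since you expect about three times that margin, stay with OP50 for ongoing projects, and build a fresh baseline for any that move to HB101.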